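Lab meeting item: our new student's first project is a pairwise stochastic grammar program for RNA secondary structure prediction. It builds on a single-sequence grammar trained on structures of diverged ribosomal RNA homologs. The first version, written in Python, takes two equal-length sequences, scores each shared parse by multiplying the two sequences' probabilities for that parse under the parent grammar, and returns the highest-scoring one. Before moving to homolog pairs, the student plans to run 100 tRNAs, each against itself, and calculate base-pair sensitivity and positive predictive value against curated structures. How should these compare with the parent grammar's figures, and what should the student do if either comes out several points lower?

Sensitivity and positive predictive value depend only on which base pairs are predicted and which are in the reference. The comparison therefore turns on whether the two programs select the same parse.

Let the parent grammar assign probability p to a given parse of a tRNA. When that tRNA is paired with itself, every parse is available to both copies, and the pairwise score is p squared. Squaring preserves the order of nonnegative numbers, so the highest-scoring shared parse is the parent's highest-scoring parse. The structures, and hence both accuracy figures, should be identical.

A drop might tempt the explanation that a grammar trained on diverged ribosomal RNAs is ill suited to identical tRNAs. However, any mismatch between ribosomal RNA and tRNA affects both programs equally. Divergence could matter in a model with learned joint substitution probabilities, but this version has none. Likewise, the absence of covariation explains why a duplicate adds no information, but it cannot explain a loss.

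Numerical underflow is also unlikely. A tRNA parse with a probability around 10^-60 squares to 10^-120, comfortably within the range of Python floats. Exactly tied parses could be resolved differently, although that is unlikely to cost several points over 100 sequences and is recognizable from their equal scores. Finally, the parent's figures must come from best-parse decoding of the same sequences under the same evaluation rules, since otherwise the comparison itself is faulty.

The test should go ahead as planned, with equality expected. If either figure is several points lower, an error in the program or the evaluation is by far the likeliest cause. The student should then compare predictions sequence by sequence. If they match, the fault lies in the evaluation. If they differ, the first dynamic programming cell whose log score is not twice the parent's locates the fault, and agreement in every cell points to the traceback. Homolog pairs should wait until the discrepancy is resolved.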